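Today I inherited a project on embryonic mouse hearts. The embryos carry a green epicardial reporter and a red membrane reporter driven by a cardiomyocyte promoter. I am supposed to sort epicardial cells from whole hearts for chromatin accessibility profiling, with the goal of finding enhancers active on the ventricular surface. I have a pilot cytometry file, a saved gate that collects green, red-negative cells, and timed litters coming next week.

Before reusing that gate, I need to look in the tissue for epicardial cells with both colors and see where they lie. I will image hearts of the sorting stage confocally, with the red channel sensitive enough for weak signal. Using single optical planes to separate surface cells from the muscle beneath, I will count single-positive and double-positive cells by region.

My reason comes from larval zebrafish, where some ventricular tcf21-positive cells show faint myl7:mCherry-CAAX signal. Rejecting red there removes ventricular epicardium and probably enriches the outflow tract. That evidence covers one reporter combination at one age, with no established mechanism. I cannot assume it holds in mice, but a similar loss would weaken the very enhancer signals I am after, and general epicardial markers would give no warning.

Once I have the images, I will proceed as follows.

1. I will set thresholds using reporter-negative and single-reporter hearts, then examine red intensity in all viable green singlets, including those outside the saved gate.
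2. If the double positives are epicardial, I will keep them, in a separate tube if numbers permit. If the epicardium lacks red, I will retain the saved gate. Either way, cardiomyocytes will be red and green-negative.
3. I will estimate the effect of exclusion. Among V ventricular and O outflow tract cells, discarding a fraction f of the ventricular ones changes the outflow tract share from O/(O+V) to O/[O+(1−f)V], provided recovery is equal.
4. I will compare double-positive frequencies between images and cytometry, because real doublets remain possible.
5. I will save an aliquot for RNA and look for enrichment of Wt1 and Aldh1a2, with low sarcomeric transcripts relative to cardiomyocytes.

Widening the gate will not remove other regions, so I will trim away the outflow tract and atria before dissociation. If imaging does reveal red ventricular epicardium, I will also label any material from the old gate as only partly representing the ventricle.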